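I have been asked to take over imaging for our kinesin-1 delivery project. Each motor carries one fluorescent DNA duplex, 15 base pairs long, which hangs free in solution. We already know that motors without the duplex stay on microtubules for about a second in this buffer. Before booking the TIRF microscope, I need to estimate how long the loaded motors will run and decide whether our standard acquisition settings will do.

My first question is whether this cargo slows the motor's diffusion. Kilobase DNA does, and it can lengthen measured runs by up to about half despite negligible drag, probably because detached motors linger and rebind unseen. But 15 base pairs is only about 5 nm of DNA, far smaller than the motor. A detached motor will escape essentially as quickly as a bare one, so I have no reason to expect extra merging of runs. I will plan for about one second, keep our standard settings, and fit the durations as usual.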